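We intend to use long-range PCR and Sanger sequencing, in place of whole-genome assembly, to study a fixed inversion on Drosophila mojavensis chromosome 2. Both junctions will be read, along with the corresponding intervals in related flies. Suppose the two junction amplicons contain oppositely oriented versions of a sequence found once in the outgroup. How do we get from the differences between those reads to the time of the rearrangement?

Two copies separated for T million years each accumulate rT substitutions per site. Their divergence is therefore K = 2rT, so T = K/(2r), with r = 0.0111 for neutral Drosophila sites.

That clock starts at duplication. If staggered breaks made the copies, T also dates the inversion. If the sequence duplicated after the outgroup split, and the inversion separated the copies W million years later, then T = inversion age + W. Both histories leave one outgroup copy, however the DNA is read. In Drosophila, copy divergence can thus overstate inversion age, although support for that gap comes from just one gene pair's synonymous sites.

Inheritance supplies limits that do not involve W. The inversion normally predates the carriers' common ancestor, at A million years, and follows their split from the closest noncarrier, at B. Hence A ≤ inversion age ≤ B.

So score the junctions across the relatives and read A and B from a dated tree. Calculate T from noncoding sites, or synonymous sites for confirmed co-orthologs of the outgroup gene. Report A to B, adopting T as a working estimate only when it lies inside, and listing a clearly older T as the duplication's age.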